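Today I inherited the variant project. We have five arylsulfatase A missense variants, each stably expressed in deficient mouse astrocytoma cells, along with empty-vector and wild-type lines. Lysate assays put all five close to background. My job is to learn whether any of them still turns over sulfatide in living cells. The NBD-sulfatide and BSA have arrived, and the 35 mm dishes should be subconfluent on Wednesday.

Above all, I must load the lipid with FuGENE HD. That means 5 nmol dried NBD-sulfatide in 1.5 µL methanol, mixed with 1.5 µL reagent, for every dish. The anionic lipid probably forms positively charged complexes that stick to cells, much as plasmids do. BSA would get only a quarter to a third as much in, and a weak variant might look dead. Complexing time, serum content and the best ratio are unsettled, so I will pilot them beside BSA, checking viability and label per milligram of protein. Surface-bound lipid counts in extracts too, so I want to see perinuclear vesicles under the microscope.

Loading takes 6 hours at 37 °C, followed by a wash and an 18-hour chase without phenol red. I must save that medium, because the products mostly leave the cells. I will capture them on conditioned C18, rinse with 4 mM HCl, elute in chloroform/methanol (1:1), dry, and run TLC with standards in chloroform/methanol/acetic acid (190:9:1). Products above the empty-vector level, including galactosylceramide, would point to residual activity.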